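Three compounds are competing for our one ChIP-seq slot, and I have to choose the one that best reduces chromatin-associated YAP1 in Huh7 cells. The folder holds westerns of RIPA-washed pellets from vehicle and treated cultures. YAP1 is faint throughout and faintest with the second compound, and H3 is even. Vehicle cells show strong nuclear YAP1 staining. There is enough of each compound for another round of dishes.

Picking the faintest lane could spend our sequencing budget on an extraction artifact. YAP1 binds DNA indirectly, and RIPA can pull it off even when H3 stays perfectly even. Ordinary fractionation plus imaging would tell me whether a compound moves YAP1 out of the nucleus. To rank chromatin association through harsh washes, I must crosslink while the cells are intact.

This is my plan per 10 cm dish, with no reducing agent until the end.

1. I'll rinse off the medium, whose amines consume the crosslinker, and add 6 mL PBS with 1 mM dithiobis(succinimidyl propionate), or DSP, fresh from DMSO, for 30 minutes at room temperature.
2. I'll quench for 15 minutes with 180 µL of 1 M Tris pH 8.0, then rinse three times with PBS.
3. I'll lyse in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, plus protease inhibitors and RNase.
4. I'll spin at 15,000 × g for 10 minutes at 4°C. Five 400 µL PBS rinses will clear guanidine, which precipitates SDS. Then I'll resuspend in PBS and spin at 10,000 × g for 2 minutes.
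5. Because insoluble need not mean chromatin-bound, I'll briefly sonicate a duplicate pellet in 100 µL guanidine-free lysis buffer and digest with micrococcal nuclease, titrated by DNA release, and 2 mM CaCl₂ for 30 minutes at 37°C. After 30 minutes at 20,000 × g, I expect about half the YAP1 in the supernatant.
6. I'll sonicate all samples briefly in LDS buffer with DTT, heat at 70°C for 10 minutes and blot equal cell equivalents, checking H3 in the pellets, where histones remain.

Support for this is mostly qualitative, and labs see differing washout for unknown reasons. I'll nominate a compound only after running no-DSP controls, confirming actin depletion and comparing with matched staining. Close results will count as ties.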